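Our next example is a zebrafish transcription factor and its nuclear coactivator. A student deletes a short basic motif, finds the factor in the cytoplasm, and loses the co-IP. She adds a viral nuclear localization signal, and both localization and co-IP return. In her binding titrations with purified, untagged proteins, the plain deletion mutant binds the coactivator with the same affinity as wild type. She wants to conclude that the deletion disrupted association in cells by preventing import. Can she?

Think about when such a rescue deserves suspicion. You take away one basic motif and supply another, and the newcomer might fill in at the binding surface, even from a remote part of the chain. If every construct that binds carries one motif or the other, you cannot tell whether binding needs one. You would then change only the third residue of the native import core, which importin tolerates, and ask whether a protein that remains nuclear loses its partner.

Now look at what went into her titration. That protein lacked the native motif and had no viral signal, yet it bound with normal affinity. There was no replacement motif to do the binding. She has therefore measured directly that these two proteins can associate without either one.

So she should read the rescue in the ordinary way. The deletion put the factor in the wrong compartment, and restoring import let it meet the coactivator again. She can present the images, co-IPs and binding curves together and state her conclusion. It requires no further point mutants.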